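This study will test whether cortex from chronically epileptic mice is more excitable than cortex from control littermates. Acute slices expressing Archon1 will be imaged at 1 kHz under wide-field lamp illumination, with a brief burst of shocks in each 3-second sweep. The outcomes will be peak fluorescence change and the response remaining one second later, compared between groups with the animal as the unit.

Raw traces could confuse fading with excitability, since Archon1 slices lose around 4–5% in 3 seconds on at least one comparable system. We will measure our own drift rather than infer it from laser-lit cells. Every field will receive two unstimulated sweeps of equal length and illumination. After normalizing all sweeps to their initial brightness, we will subtract the first from both the evoked sweep and the second. The latter difference estimates correction error, which we will report by group. Any late group difference not well above that error will require electrical confirmation.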